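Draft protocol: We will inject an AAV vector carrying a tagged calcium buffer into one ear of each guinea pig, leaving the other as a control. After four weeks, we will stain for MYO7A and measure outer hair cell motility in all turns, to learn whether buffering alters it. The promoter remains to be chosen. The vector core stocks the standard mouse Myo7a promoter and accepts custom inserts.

Comments: The draft counts every cell in a treated ear as treated. When expression reaches only some, the others behave normally and dilute the effect. Even a reporter named for a protein can miss cells containing it, as happens with αSMA in newly injured mouse hearts, probably through a delay.

Here, MYO7A staining could make the stock promoter seem a safe choice while basal cells go without buffer. We would then wrongly call their motility insensitive to it.

In mice, this promoter represents only the canonical isoform: strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones, which probably start transcription elsewhere. The gap does not close with age. For a guinea pig vector it remains a suspicion, but is enough to guide the design.

1. Choose another promoter, piloting Pou4f3 or Myo15 regulatory elements.
2. At four weeks, image the tag and MYO6 with identical settings throughout.
3. Record the positive fraction and tag-to-MYO6 ratio for inner and outer hair cells separately in each turn.
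4. Measure motility only after basal outer hair cell expression is confirmed.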